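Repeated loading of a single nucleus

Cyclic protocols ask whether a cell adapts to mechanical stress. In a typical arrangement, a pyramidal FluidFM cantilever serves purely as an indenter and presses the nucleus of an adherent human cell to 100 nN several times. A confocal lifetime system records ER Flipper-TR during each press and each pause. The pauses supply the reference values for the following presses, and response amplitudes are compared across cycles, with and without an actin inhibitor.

Each cycle generates its signal through two mechanical events. The advancing tip deforms the membranes and lengthens the dye's lifetime. The departing pyramid then appears to stress them again, so envelope, ER and contact-site lifetimes rise beyond their indented values. Delayed relaxation cannot account for a further increase. Membrane drag might, but it remains untested.

An image taken early in a pause is therefore a poor resting reference. Subtracting it shrinks the next response and can imitate adaptation.

The most effective remedy is to fit a sharpened cylinder, such as one with a 1 µm aperture and a 50° bevel. Its load is more confined, and its removal leaves lifetime flat or slightly reduced. It can also uncover the increase in envelope lifetime after actin disruption that a pyramid may hide. Any work retained on pyramids needs a cylinder comparison of similar stiffness.

1. Locate puncture with a force series at 1 µm/s. It typically occurs near 10–50 nN for cylinders and 50–100 nN for pyramids, so later cycles may act on a punctured nucleus.

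2. Characterize a single cycle at a set hold duration and retraction speed. Collect frames of 18–40 seconds before contact, across the hold, directly after retraction and roughly five minutes later.

3. Segment the envelope, ER and contact site. Extract the long lifetime from a two-exponential reconvolution, fixing the short one within each image.

4. Compute loading as indented minus baseline, and withdrawal as first retracted minus last indented, for each cell and region. Never model a positive withdrawal term as passive decay.

5. Test that term against drift in unprobed cells and creep under an unbroken hold of equal duration. Lipid packing can change for nonmechanical reasons too.

6. Choose pauses long enough for lifetime to settle, and keep the original baseline in view.

The supporting evidence is narrow, so verify the size and persistence of the rise before extending the protocol to many cycles.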